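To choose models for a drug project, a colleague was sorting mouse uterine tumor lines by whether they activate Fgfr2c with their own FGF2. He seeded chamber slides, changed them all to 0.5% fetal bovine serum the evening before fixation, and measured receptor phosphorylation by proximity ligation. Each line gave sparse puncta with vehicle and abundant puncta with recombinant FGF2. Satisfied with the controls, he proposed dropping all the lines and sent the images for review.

The evening medium change means that no line was examined in the conditions it normally grows in. Serum withdrawal can lower endogenous FGF2 and silence a loop. Recombinant ligand bypasses that loss, so his control shows only that the receptor and assay work. Support for this effect is narrow, and other labs find FGF loops that survive starvation in other cell types. He should therefore check each line before dropping it.

1. Grow the cells in 10% serum for about 48 hours, to 60–70% confluence.
2. Wash, then give the main set fresh 10% serum and a comparison set 0.5% for 16 hours. This is the change that matters most.
3. For the last 30 minutes, treat wells in each set with vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. Include 5 µg/mL heparan sulfate throughout.
4. In extra full-serum wells, compare overnight neutralizing anti-FGF2 with matched IgG. Titrate from 25 µg/mL, using an antibody species that the probes will not detect.
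5. Fix for 30 minutes in 4% paraformaldehyde. Run the assay with FGFR2 and phospho-FGFR antibodies that recognize the mouse proteins, including each antibody alone.
6. Stain wells without added ligand for FGF2 in both sets, and compare staining with puncta per nucleus.

A line with cellular FGF2 and high, inhibitor-sensitive basal signal in full serum remains a candidate, even if extra ligand adds little. If both measurements drop on starvation while recombinant FGF2 still works, his first screen probably hid a loop. If FGF2 is preserved, he can trust that line's starved negative.

Serum might itself activate the receptor, so he should see whether the signal survives washing and a final 30 minutes in low serum. Neutralization then identifies the ligand, and Fgf2 knockdown tests whether the cells supply it.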